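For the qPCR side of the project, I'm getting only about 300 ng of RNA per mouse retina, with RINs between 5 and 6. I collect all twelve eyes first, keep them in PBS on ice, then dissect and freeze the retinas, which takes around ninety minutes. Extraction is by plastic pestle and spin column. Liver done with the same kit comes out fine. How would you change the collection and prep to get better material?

I'd first get rid of the ninety minute wait by taking one animal at a time and freezing each retina within about five minutes of death. That delay is the likeliest cause of the low RINs. The good liver result suggests your kit and handling are fine, and you should be able to get at least 1 to 2 µg per retina with a RIN above 8.

For speed, slit the cornea, remove the lens, and lift the retina out by squeezing gently upward from behind the globe with curved forceps. Pick off any pigmented tissue, since melanin inhibits RT and PCR. Freeze it in a prechilled tube on dry ice or in liquid nitrogen with as little PBS as possible, and store it at minus 80°C. Alternate between experimental groups as you collect. If the eyes must arrive together, open them immediately into RNAlater, though this makes dissection more awkward.

Incomplete homogenization is my next suspect, especially for the yield, because retina slips around a pestle and its abundant DNA makes a viscous lysate. Add 350 µl of lysis buffer, with 1% beta-mercaptoethanol if your kit calls for it, before the tissue thaws. Immediately bead beat for two 30 second bursts, or follow the pestle with ten passes through a 21 gauge needle. Spin for three minutes at full speed and load the supernatant.

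Use on-column DNase, elute in 30 µl, and run the eluate through again. Quantify by fluorescence, as NanoDrop is unreliable near your current concentrations.

Before the next cohort, take two or three spare mice, freeze one retina from each immediately, and hold the other eye as usual. Extract them all the new way. Better RINs in the fast samples implicate the delay, while better yields in both implicate homogenization. If yield stays low, switch to TRIzol followed by column cleanup. Your existing RNA may still serve for pilot work with amplicons under 150 bp, but don't mix old and new preps in one comparison.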